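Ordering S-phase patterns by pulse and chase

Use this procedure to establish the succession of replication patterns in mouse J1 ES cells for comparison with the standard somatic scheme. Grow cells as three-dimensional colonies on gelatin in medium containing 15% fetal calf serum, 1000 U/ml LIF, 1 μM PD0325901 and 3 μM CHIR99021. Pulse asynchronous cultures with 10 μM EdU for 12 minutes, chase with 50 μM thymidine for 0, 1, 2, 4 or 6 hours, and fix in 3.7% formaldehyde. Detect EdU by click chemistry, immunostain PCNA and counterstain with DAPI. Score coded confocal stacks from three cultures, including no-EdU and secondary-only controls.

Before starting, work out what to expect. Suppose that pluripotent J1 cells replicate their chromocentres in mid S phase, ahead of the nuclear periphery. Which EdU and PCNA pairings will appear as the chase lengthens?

EdU records where replication occurred during the pulse, while PCNA shows where it is occurring at fixation. Each nucleus therefore supplies its own earlier and later time points. The 50 μM thymidine chase is far below the roughly 2 mM used for arrest, and modest slowing would delay transitions without reversing them.

The inhibitors and compact colonies do differ from usual somatic culture, and those differences do not cancel in the comparison. To create a false order, however, they would have to do more than change stage lengths or nuclear shape. Confocal stacks and DAPI identify chromocentres even in rounded nuclei, and the inhibitors maintain the pluripotent state being examined, with no particular reason to expect them to swap two whole compartments independently of it. Attributing the order to pluripotency itself would be a separate experiment.

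At zero chase, EdU and PCNA should nearly coincide. After one to two hours, many cells will retain the same pattern class with separating foci, while others will pair early dispersed EdU with chromocentre PCNA, chromocentre EdU with peripheral PCNA, or peripheral EdU with the final few late foci. By roughly four to six hours, early EdU will increasingly pair with chromocentre and then peripheral PCNA, and chromocentre EdU with peripheral, final or absent PCNA foci. Cells labelled late will have left S phase, while new entrants will show early PCNA without EdU. The diagnostic pairing is chromocentre EdU with peripheral PCNA. The somatic pairing, peripheral EdU followed by chromocentre PCNA, should be essentially absent.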